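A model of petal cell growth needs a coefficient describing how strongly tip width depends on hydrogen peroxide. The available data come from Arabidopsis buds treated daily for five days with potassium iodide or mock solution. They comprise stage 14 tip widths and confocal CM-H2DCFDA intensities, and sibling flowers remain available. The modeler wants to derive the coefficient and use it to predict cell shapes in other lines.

At fixed settings, a dye's intensity is roughly I = B + kC, where B is background, C is the oxidant level and k reflects loading and gain. With comparable loading, k cancels in

R = (I_KI − B)/(I_mock − B).

Let R_H be this ratio for CM-H2DCFDA. Dividing the width change, ΔW, by (R_H − 1) assumes that only H2O2 moved. However, H2O2 appears to restrain superoxide, and repeated iodide raises the petal superoxide signal. To first order, therefore,

ΔW = a(R_H − 1) + b(R_S − 1),

where R_S is the superoxide ratio and a and b are sensitivities. The simple quotient misses a by b(R_S − 1)/(R_H − 1).

Obtain R_S by staining siblings with 40 µM dihydroethidium for 30 minutes, locking the gain on iodide-treated petals to avoid saturation. Expect R_S above one, but measure it, since laboratories report mixed outcomes.

If it rises, one equation holds two unknowns. Whether b is zero is unknown, so these data cannot supply a. Report both ratios as relative indicators, since neither dye is perfectly specific.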